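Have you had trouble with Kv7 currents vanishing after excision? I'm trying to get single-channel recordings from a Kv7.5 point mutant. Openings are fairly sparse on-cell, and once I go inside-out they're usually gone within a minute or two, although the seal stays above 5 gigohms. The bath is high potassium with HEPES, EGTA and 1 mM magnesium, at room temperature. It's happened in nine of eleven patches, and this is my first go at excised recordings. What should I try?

This is a well-known Kv7 problem, and the likeliest cause is PIP2 loss. After excision, lipid phosphatases keep working, helped by magnesium, while the kinases have no ATP to replace it.

I'd first excise into a magnesium-free bath containing 5 mM fluoride, 0.1 mM orthovanadate and 10 mM pyrophosphate, usually called FVPP, to slow the phosphatases. Have diC8-PIP2 ready at the patch, starting around 25 to 50 µM and rising to 100 µM or more if needed. Sparse on-cell openings are common with Kv7.5, and your mutant may need plenty. Use freshly thawed aliquots and local perfusion to save lipid.

If openings return with PIP2, you have both your diagnosis and your fix. A cheaper option is 2 mM MgATP in your original bath to support resynthesis, though it's less reliable. If nothing rescues activity, the patch may have sealed into a vesicle, which also keeps resistance high. Shrinking or rounded openings are the clue, and briefly passing the tip through air can reopen it. Try wild type alongside to check that your solutions work.

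Record a couple of minutes on-cell before each excision so every patch yields something. If you only need conductance and open probability, staying cell-attached is a good fallback, since your high potassium bath already brings the membrane potential near zero. Just remember that sparse openings make it easy to undercount channels.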